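A crystallographer naturally assumes that a crystal contains the compound that was dissolved. Over weeks in ethanol and water, however, an aromatic trifluoromethyl group can become a carboxylic acid, and a model built on the original formula then describes the wrong molecule.

Plasma analysts place similar trust in freezers. Yet over months, apolipoprotein F detaches from low-density lipoprotein, making donors seem to have carried less on those particles. In both fields, the sample's history is mistaken for its nature.

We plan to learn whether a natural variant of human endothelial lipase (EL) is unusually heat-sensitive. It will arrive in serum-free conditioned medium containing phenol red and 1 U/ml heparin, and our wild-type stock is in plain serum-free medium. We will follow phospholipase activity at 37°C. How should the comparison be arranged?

Two samples will be held in unlike surroundings, and changes that those surroundings promote can look intrinsic. The medium is the counterpart of the crystallisation liquor, and lost activity that of the detached protein, though no common mechanism is implied.

For unexplained reasons, 1 U/ml heparin takes soluble EL's half-life from about 25 minutes to 15, despite protecting it against the inhibitor ANGPTL3. A normal variant could thus be labelled unstable.

Build the baseline in heparin, measuring it afresh because those figures are provisional. Bring wild-type medium to 1 U/ml, keep both enzymes cold, then warm them together. Sample at 0, 5, 10, 20, 30 and 60 minutes, fit ln(activity) against time, and compare half-lives only at equal heparin.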